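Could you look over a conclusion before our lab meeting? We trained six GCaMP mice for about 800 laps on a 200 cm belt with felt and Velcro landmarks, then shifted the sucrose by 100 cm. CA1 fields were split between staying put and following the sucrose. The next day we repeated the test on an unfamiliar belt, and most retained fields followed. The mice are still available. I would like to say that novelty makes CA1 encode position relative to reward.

Hold that claim, because your unfamiliar belt was also their second environment. CA1 can become mostly goal-referenced there and stay that way once it is familiar.

Train on belt two with fixed sucrose until it also reaches 800 laps. Record 100 laps, shift the sucrose 100 cm, and record 100 more. Compare each mouse's reward-following fraction with its original baseline. A return toward baseline supports novelty, while continued elevation supports history.

Persistence rests on one tactile-belt study, and labs get different results for unknown reasons, so let this retest decide for your rig.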